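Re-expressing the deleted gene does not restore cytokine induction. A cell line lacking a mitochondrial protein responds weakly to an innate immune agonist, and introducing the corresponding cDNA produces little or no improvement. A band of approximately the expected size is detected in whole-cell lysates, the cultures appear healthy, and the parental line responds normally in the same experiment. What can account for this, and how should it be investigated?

My first suspicion is that the protein is not reaching the right place, at the right level, in enough cells. A lysate band establishes none of these. The main alternative is that the defect is unrelated to the deleted gene.

1. Expression may be uneven or excessive. A few bright cells can supply the whole band, and overexpressed mitochondrial proteins can aggregate or disrupt their complexes. Stain individual cells and blot beside parental lysate. Sorting or a titratable lentiviral construct can give near-endogenous levels.

2. The construct may be mislocalised or inactive. N-terminal tags can block presequences, C-terminal tags can disrupt tail anchors, and isoforms can differ in function. Sequence the insert, co-stain with TOM20, and try the untagged isoform that the parental cells express.

3. The line may carry a second defect. Clonal variation and off-target editing can both weaken innate signalling. Test independent clones or a fresh knockout pool made with different guides, and blot for the relevant sensor and adaptor.

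4. Delivery may have altered responsiveness. Plasmid DNA and selection can disturb these pathways. Put parental cells through the same procedure with empty vector, and switch to transduced, rested cells if their response falls.

5. Recovery may be slow or impossible. If the knockout depleted mtDNA or impaired respiration, brief expression may not suffice. Measure both, allow one to two weeks, and remake the line if mtDNA is gone.

Start with the staining and an assay of the protein's established mitochondrial function. If that function remains defective, work on the construct and its expression. If it is restored, prioritise independent knockouts. Normal responses in those implicate the original clone, whereas a reproducible defect points back to isoform or dose. If your protein is Mff, check its phosphorylation and try transient expression before making new knockouts, because stably expressed Mff can become excessively phosphorylated at its AMPK site, which permits fission but suppresses MAVS signalling.

To locate the block, compare parental, empty-vector knockout and reconstituted cells over a time course, measuring pathway phosphorylation, cytokine mRNA and secreted protein. If ambiguity remains, repairing the endogenous locus restores native splicing and regulation together.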